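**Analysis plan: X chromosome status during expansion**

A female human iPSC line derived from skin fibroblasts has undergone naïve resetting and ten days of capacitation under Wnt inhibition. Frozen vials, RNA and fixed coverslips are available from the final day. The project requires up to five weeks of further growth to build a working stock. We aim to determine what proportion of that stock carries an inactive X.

**Culture.** The stock will be expanded in E8 on Geltrex at 5% oxygen, with daily feeding. Although XAF (XAV939, Activin A and FGF2) extends the Wnt blockade, it can leave cultures without XIST by about seven weeks, when expression generally persists in E8. Because the evidence is sparse and the mechanism unknown, a side culture from the same batch will receive XAF.

**Sampling.** H3K27me3 immunostaining with XIST and XACT RNA-FISH will be performed at baseline, day 21 and harvest. XIST qPCR every few passages will provide trends only, since naïve cells express it too.

**Endpoint.** Colocalized XIST and H3K27me3 will be scored as an inactive X, even with biallelic XACT, which can outlast inactivation. The eroded fraction will equal nuclei lacking both marks and showing biallelic XACT, divided by all scorable nuclei. Other patterns will be listed separately. Neither bulk XACT nor karyotype will be used to exclude erosion.

**Decision.** We will harvest once cell numbers suffice. A steadily climbing eroded fraction will trigger a restart from frozen vials.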